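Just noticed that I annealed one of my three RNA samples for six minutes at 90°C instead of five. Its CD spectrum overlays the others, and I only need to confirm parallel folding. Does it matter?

No, that's fine. An extra minute at 90°C is negligible for a short RNA in an ordinary potassium buffer, and the matching spectrum shows that it folded like the other two.

If you see a positive band near 260 to 265 nm and a negative one near 240 nm, you have the expected parallel signature. Note the six minutes in your lab book and use all three samples.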